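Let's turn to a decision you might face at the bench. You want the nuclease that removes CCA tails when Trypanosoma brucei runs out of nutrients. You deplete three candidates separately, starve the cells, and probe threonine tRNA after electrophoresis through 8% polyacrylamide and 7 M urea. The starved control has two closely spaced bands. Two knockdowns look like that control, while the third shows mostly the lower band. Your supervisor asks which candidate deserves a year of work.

Notice that this is threonine tRNA, in this organism, on this particular gel. Here, losing three nucleotides of tail moves the molecule up. Read by size, the third knockdown seems to increase trimming. In fact, it probably preserves intact tRNA, making it your best lead.

Before committing, ask the 3′ ends, since neighboring tRNA bands can defy length order. Deacylate each sample and ligate an adapter across a splint requiring the whole CCA. The lower band should shift and the upper should remain. Then rank your knockdowns by how much they reduce the verified trimmed fraction.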